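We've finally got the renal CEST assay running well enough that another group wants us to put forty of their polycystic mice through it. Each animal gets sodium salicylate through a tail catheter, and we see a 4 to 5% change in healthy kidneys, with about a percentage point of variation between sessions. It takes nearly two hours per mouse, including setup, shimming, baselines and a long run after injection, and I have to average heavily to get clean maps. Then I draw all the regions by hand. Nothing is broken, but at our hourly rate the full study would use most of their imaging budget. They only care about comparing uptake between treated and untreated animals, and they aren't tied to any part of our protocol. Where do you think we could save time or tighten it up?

I'd first try replacing sodium salicylate with equimolar, freshly dissolved aspirin DL-lysine. Esterases convert it to salicylate within minutes, and it can give two or three times the kidney contrast, possibly through better delivery, so you'd need less averaging. The gain is uncertain in polycystic kidneys, so check both agents for contrast and tolerability.

Then use pilot time courses to choose a ten-minute window, starting around 30 to 40 minutes after injection with either agent. Acquire only a few offsets around ±9.6 ppm plus a B0 map, keep the baseline, and average over regions instead of chasing clean maps.

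You still have to wait for that peak, so the biggest time saving is probably dropping CEST. If uptake is just their proxy for kidney function, I'd use dynamic T1-weighted imaging with gadolinium, which changes signal by tens of percent or more and needs little averaging. Give gadoterate at 0.05 to 0.1 mmol/kg after a quick T1 map and a minute of baseline, then image every few seconds for ten minutes. Budget 30 to 40 minutes per mouse, including a T2 scan for kidney volume and cyst burden.

If they don't need maps, transdermal FITC-sinistrin gives GFR with no scanner time. If they need salicylate uptake specifically, you can assay kidney and plasma by HPLC at a fixed terminal time point, since gadolinium won't report its tubular transport.

For either scan, catheterize the next mouse while one is running, mix treatment groups within sessions, and segment semi-automatically on the T2 images. Mask out cysts so that differing cyst burden doesn't masquerade as altered uptake. Pilot three or four polycystic mice before quoting a price, because their kinetics may be much slower than in healthy kidneys.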